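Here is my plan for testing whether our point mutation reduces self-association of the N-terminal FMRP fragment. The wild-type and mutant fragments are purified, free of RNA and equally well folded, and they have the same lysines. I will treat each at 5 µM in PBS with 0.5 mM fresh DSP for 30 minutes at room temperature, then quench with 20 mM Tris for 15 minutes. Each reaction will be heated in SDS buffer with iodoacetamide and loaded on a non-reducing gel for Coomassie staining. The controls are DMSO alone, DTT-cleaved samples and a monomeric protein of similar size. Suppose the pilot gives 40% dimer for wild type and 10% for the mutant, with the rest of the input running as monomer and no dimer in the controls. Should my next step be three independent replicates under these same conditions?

Your dimer band is useful only if it reflects molecules that were already associated, so chance encounters deserve a look. At 5 µM, protein molecules are roughly 70 nm apart, while DSP spans about 1.2 nm. They still collide often over thirty minutes, but your similarly sized monomeric protein does too, and it gives no dimer. The clean DMSO lane argues against ordinary disulfide dimers, and cleavage by DTT is what a DSP link should show.

Could the mutant simply be getting less crosslinking? You have a hundred DSP molecules per protein, which leaves a comfortable surplus even with a dozen or more lysines each, and PBS contributes no competing amines. Hydrolysis consumes some reagent, but equally in both tubes. With matching lysines, equal folding and no RNA to bridge molecules, the obvious sources of unequal capture are gone. Nor is material hiding in aggregates, since monomer and dimer account for the input.

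The workup also looks sound. Tris at 20 mM outnumbers the original reactive ester groups twenty to one, and any ester that survives the quench will meet far more Tris than protein during heating. Unfolding could expose cysteines that attack the disulfide in DSP and break or shuffle the links, but your iodoacetamide is there to cap them.

What remains is a limit on interpretation. Crosslinking accumulates product while complexes form and separate, and it captures only some of them, so 40% and 10% are not equilibrium dimer fractions or a fourfold change in affinity. A mutation could also alter how well lysines line up within a dimer. Reduced self-association is nevertheless the simplest reading, and both yields sit where Coomassie can measure them and neither is near saturation.

The main thing you do not yet know is whether the difference holds from one preparation to the next, and changing conditions would not tell you that. I expect that a gap this large will. So yes, run the three independent replicates under the same conditions.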